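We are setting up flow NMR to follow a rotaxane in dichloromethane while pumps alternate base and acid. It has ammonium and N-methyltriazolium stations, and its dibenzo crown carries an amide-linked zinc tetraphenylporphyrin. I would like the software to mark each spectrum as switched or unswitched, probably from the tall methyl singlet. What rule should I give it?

Make the rule depend on three changes together: the triazolium C–H moving about 1.5 ppm downfield, its adjacent CH₂ about 0.7 ppm downfield, and the ammonium's flanking CH₂ groups about 1.2 ppm upfield. This pattern survives the porphyrin, though it has not been calibrated against another measure of ring position.

Your methyl moves roughly half a ppm downfield with base, opposite to porphyrin-free shuttles, so a conventional upfield trigger would miss real switching. Mark spectra as switched when the three agree, and count a cycle when acid brings them back.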